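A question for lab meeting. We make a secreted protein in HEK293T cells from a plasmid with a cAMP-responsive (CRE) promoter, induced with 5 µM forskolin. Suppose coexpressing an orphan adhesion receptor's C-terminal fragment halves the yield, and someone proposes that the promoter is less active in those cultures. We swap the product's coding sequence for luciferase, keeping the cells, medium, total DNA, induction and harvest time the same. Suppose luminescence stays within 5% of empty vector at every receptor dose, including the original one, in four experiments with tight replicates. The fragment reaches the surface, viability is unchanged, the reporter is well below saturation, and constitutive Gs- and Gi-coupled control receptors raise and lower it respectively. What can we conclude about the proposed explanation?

The yield falls by half, so if promoter activity explains it, I'd expect roughly a halving of output from that promoter, or more if secretion is already limiting. The reporter moves by at most 5 percent, a tenth of the required effect, at every dose in four tight experiments. Noise is unlikely to hide that gap.

Could the assay be blind to a decrease? Forskolin might drive cAMP so high that modest inhibition makes no difference, but the Gi control lowers the signal and the Gs control raises it. The reporter is also well below saturation. The fragment reaches the surface and was tested at the original dose, so failed delivery is a poor explanation. Matched DNA and unchanged viability argue against plasmid dilution or cell loss.

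Timing deserves more thought. Secreted protein accumulates throughout induction, whereas ordinary firefly luciferase turns over in a few hours and mostly reflects the later part of a long incubation. An early dip could escape notice. However, it would have to remove half the total production and then recover almost exactly to baseline at every dose. The fragment is continuously expressed, and probably more abundant late than early, so I find that unlikely. A halving of transcription masked by doubled luciferase stability needs a similarly precise coincidence.

What did the swap change? It replaced the transcript's coding region and removed the need for secretion. An overexpressed membrane protein could compete with the product for entry into the endoplasmic reticulum, folding or export while leaving cytosolic luciferase alone. That is plausible, although these results don't distinguish it from effects on the product's message or its degradation.

I would tell the meeting that this is an informative negative: the fragment does not appreciably reduce CRE promoter activity under these conditions, and the proposed explanation should be set aside. I'm quite confident of that without further promoter controls. The loss most likely arises after transcription begins, at a step that this experiment has not identified.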